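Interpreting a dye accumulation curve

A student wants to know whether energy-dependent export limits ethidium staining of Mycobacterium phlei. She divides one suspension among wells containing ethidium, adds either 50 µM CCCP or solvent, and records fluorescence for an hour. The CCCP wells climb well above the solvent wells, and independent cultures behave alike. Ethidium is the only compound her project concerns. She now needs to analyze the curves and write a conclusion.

CCCP experiments become misleading when a response with ethidium is used to vouch for a negative result with some other compound. The second compound may respond differently to a weakened proton gradient, or its assay may use denser cells and a longer incubation. Its unchanged accumulation would then be no reason to dismiss proton-driven pumps.

Here, however, ethidium is itself the compound of interest, and it responded. Nothing is being carried over from one substrate or assay to another, so the ordinary analysis is appropriate.

The student should subtract the matching cell-free blank from each reading and divide by optical density. At a common time point, she should divide the corrected CCCP value by the corrected solvent value for each culture. She can then report the mean ratio and its uncertainty, treating cultures as the replicates.

A ratio consistently above one supports the conclusion that efflux dependent on cellular energy limits ethidium accumulation. It does not identify a transporter, but she has not asked for one. She can write up the result without constructing knockdowns or preparing fixed cells.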